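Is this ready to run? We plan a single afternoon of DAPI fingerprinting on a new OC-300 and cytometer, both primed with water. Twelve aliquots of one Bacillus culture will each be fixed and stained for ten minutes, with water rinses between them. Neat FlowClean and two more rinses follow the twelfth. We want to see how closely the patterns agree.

Strong cleaner in a chamber that also incubates cells makes me check the order of events. Whatever survives rinsing can act on the next occupant. Used between samples, neat or 10% FlowClean can distort DAPI fingerprints despite two rinses, probably because droplets of protease and detergent stay behind. That is why a between-sample wash is diluted to 1%.

For that to happen, though, cells have to follow the cleaner through the instrument. Yours will all have been measured before any goes in, so it can't contribute to differences among them. Run the twelve as planned, and leave the final cleaning at full strength.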